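Testing one piece of an assembly can understate an interaction, because the remaining pieces help to present it. In HIV research, some plasma antibodies neutralise the virus well but are barely removed by its purified envelope subunit. They may prefer the complete envelope, or its particular sugars. Trusting the subunit makes a real response seem scarce.

**Exercise**

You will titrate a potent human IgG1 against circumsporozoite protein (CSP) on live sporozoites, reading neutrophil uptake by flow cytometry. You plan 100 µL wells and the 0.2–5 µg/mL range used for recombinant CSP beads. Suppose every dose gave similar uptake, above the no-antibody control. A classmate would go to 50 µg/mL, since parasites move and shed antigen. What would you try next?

**Solution**

The range was calibrated on a molecule outside its native setting, where interactions often demand more reagent. The bead resembles the purified subunit, and the sporozoite the whole envelope, possibly offering better-arranged binding sites. The flat response is therefore probably a plateau. Going higher would waste parasites and confuse uptake with direct killing.

Dilute instead. Beads can be silent below 100 ng/mL with antibodies that drive vigorous sporozoite uptake at 5 ng/mL. Centre the repeat on low ng/mL, using 125, 25, 5, 1, 0.2 and 0.04 ng/mL at a fixed volume and parasite count. Uptake should fall towards background somewhere in that series. If it stays high, dilute further.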